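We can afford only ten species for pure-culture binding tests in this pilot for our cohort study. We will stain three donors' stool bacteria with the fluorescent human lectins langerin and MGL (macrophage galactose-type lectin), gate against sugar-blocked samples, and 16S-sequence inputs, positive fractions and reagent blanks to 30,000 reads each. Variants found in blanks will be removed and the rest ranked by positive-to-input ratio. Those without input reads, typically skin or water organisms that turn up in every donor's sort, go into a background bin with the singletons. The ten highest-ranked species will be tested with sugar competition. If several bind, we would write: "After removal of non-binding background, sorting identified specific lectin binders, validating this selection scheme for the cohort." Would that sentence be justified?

Let's start with the stain. The fluorophore or the lectin's protein surface could stick to cells, but the sugar-blocked gate accounts for that. Lectins can also clump bacteria and drag non-binders along, though the pure-culture tests would expose those passengers. So if several of the ten bind and sugar competes, you have found specific binders.

Then there's the input sample, which supplies the denominator but also decides who gets ranked at all. At 30,000 reads, an organism present at one in 100,000 gives 0.3 expected reads, so it is missed about three times in four. Enrich it a hundredfold and it gives about 30 reads in the positive fraction. That could be one of your best binders, and it goes straight into the background bin.

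Could those organisms just be contaminants? Skin and water species in every donor's sort certainly look that way, and sheath fluid or lectin stocks could contribute things that the blanks miss. But variants seen in the blanks have already been removed, and recurrence is also what a rare, strong binder would produce. Langerin and MGL both occur on immune cells in skin, so recognition of skin bacteria is quite plausible. Even a contaminant might be in that gate because it binds.

Would the ten cultures tell us which it is? They wouldn't, because they all come from the ranked list. Every one could bind while the scheme discards the most enriched organisms, and you would carry that loss through the cohort. So the sentence wouldn't be justified: "identified specific lectin binders" would stand, but "non-binding background" and "validating this selection scheme" would not.

I'd keep ten tests, giving seven to the top-ranked species and three to recurrent, blank-negative species from the bin, all with sugar competition. Call that group "undetected in input", and if any of the three binds, rank its members using the input detection limit as the denominator before starting the cohort.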